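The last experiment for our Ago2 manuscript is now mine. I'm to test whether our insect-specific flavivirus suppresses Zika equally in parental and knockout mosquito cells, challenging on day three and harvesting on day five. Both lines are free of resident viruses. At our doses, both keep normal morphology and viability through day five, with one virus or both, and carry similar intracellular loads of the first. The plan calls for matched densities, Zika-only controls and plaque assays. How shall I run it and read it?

I can use the ordinary knockout comparison. It would mislead me if the first virus left one line much sicker than the other, as Binjari does with Ago2-knockout Aag2, because poor Zika growth might then reflect injury. Our lines stay healthy for the whole experiment, including under double infection, and carry similar amounts of the first virus. Neither damage nor unequal load confounds this comparison.

Here is what I'll do.

1. I'll seed both lines at the same density, with triplicate wells for double infection and for Zika alone.

2. I'll add the first virus at our usual dose and give the Zika-only wells a mock inoculum, so that handling is the same.

3. On day three, I'll challenge every well from one Zika stock at one dose, then wash and feed them all alike.

4. On day five, I'll collect the supernatants and run plaque assays on Vero cells, where the insect-specific virus won't grow.

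5. For each line, I'll subtract the mean log titre in doubly infected wells from the mean log titre in its Zika-only wells. That gives me its suppression while allowing for any effect of the knockout on Zika itself.

6. I'll repeat the experiment on independent days and estimate the difference in suppression between lines, with a confidence interval.

Provided the parent shows exclusion, the reading is straightforward. Weaker suppression in the knockout means that Ago2 contributes. Similar suppression, with an interval narrow enough to exclude a meaningful difference, means that Ago2 is dispensable for this virus pair under these conditions.

I have no reason to establish persistent cultures or change the cell model, and another viability pilot would only repeat what we know for these doses and days. I'll seed the plates and run the comparison as written.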